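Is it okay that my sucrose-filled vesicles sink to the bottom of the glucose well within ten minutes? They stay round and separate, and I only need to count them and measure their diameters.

Yes, that's exactly what should happen. Sucrose solution is denser than glucose solution at the same osmolarity, so the vesicles sink, which conveniently collects them for imaging. Staying round and separate is a good sign.

For counting, use the same sample volume and settling time in every well. Small vesicles sink much more slowly than large ones, so counting too early skews the sizes upward. Compare a field at 10 and 30 minutes once, and use a time after which the count has stopped rising. Keep the well covered so that evaporation doesn't change the osmolarity.

Measure each diameter at the vesicle's equator, where the ring is widest and sharpest. Large and small vesicles have their equators at different heights, so a short z-stack helps. Take several fields at preset positions, apply the same minimum size throughout, and count vesicles touching only two of the four image edges.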